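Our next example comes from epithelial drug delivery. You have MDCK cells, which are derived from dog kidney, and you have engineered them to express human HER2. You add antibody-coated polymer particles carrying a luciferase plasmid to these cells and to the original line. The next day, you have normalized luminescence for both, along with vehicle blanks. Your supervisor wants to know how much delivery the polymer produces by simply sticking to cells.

The light in each well is the sum of every route that delivered the plasmid. Particles can enter nonspecifically, through the human receptor you added, or through the dog's own version of that receptor, if it is expressed and your antibody binds it. The original line lacks only the second route. Engineered minus parental therefore tells you what adding human HER2 gained you, and the parental reading need not measure stickiness.

You may object that the antibody fails to bind the mouse protein. But each species is a separate question. Cetuximab misses mouse EGFR, yet hamster kidney cells can admit EGFR-targeted agents by a route it blocks, probably their own EGFR. That explanation lacks genetic confirmation, and it cannot predict what your antibody does in dog cells.

So test it. Give each line three treatments: vehicle, particles, and particles with excess free antibody against the same epitope. Put the free antibody on an hour beforehand, leave it there, and raise its concentration until inhibition stops increasing. Subtract each line's vehicle blank from its normalized readings. Write U for unblocked and B for blocked.

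Now U − B is receptor-dependent delivery, and (U − B)/U is its share of the total. Your supervisor's answer is B, measured in the very cells you care about.

Do the same arithmetic for the parental cells. If blocking reproducibly lowers their signal, the dog receptor is a likely contributor. Notice that a route worth a hundredth of the engineered signal hardly affects a subtraction, yet could be nearly everything you were going to blame on the polymer.

Finally, verify that an isotype antibody does not inhibit and that blocked readings approach those of particles carrying an irrelevant antibody. Stain the parental cells with your targeting antibody, and use knockdown or knockout for confirmation. If blocking leaves them unchanged and nonspecific uptake matches between lines, you may use them as background.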